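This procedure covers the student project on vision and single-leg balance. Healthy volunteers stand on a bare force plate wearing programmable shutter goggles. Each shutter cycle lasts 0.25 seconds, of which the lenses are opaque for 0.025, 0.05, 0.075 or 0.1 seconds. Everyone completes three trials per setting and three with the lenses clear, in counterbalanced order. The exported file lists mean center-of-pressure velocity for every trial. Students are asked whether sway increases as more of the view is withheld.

Treat the four settings as an ordered series and fit sway against the fraction of time occluded. That approach misleads when goggles hold the clear interval constant and stretch the opaque one, because higher settings then also flicker more slowly. Here every cycle lasts 0.25 seconds, so all four settings run at 4 Hz and an ordinary dose-response analysis is appropriate.

1. Divide each opaque duration by the cycle length. This gives 10%, 20%, 30% and 40% occlusion, which puts the predictor on a physical scale that other labs can reproduce.

2. Review the recordings for foot touchdowns and apply the same exclusion rule throughout. Tally failures by setting, since dropping many trials from one condition can make it look easier than it was.

3. Average each volunteer's valid trials within each condition. Repeats improve the estimate for that person but do not count as additional participants.

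4. Express each average as 100 × (condition − baseline) / baseline, with the clear-lens velocity as baseline. Keep the raw velocities beside these percentages, because an unusually low baseline can inflate a percent change.

5. Plot every volunteer's velocity against occlusion. The plot shows whether a straight line is a reasonable summary and whether one person is driving the trend.

6. Fit a mixed model to the four shuttered conditions, with occlusion as a numerical predictor and a random intercept and slope for each volunteer. Keep the clear-lens condition as a separate reference, because it has no flicker. Check the residuals, and allow curvature if the response flattens.

7. Report the change in velocity per ten percentage points of occlusion, with its confidence interval and a two-sided test. A reliably positive slope means that withholding more vision increased sway at 4 Hz over the range tested.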